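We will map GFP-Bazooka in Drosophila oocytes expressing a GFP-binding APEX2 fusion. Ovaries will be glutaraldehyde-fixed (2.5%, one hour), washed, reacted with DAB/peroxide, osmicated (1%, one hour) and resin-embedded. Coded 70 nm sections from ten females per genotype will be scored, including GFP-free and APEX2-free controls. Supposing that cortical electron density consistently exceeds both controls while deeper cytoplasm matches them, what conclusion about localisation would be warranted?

We will conclude that GFP-Bazooka is enriched at the oocyte cortex, in the regions and stages scored. The APEX2-free control accounts for native density, osmium staining and endogenous peroxidase activity, while the GFP-free control accounts for any tendency of the probe to gather there by itself. A consistent excess over both, in coded sections from ten females per genotype, therefore reflects recruitment by the tagged protein. DAB product can spread by roughly tens of nanometres, which is too little to confuse cortex with deep cytoplasm. The matching interior signal means that we detect no enrichment there, although a dilute cytoplasmic pool could lie below background.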